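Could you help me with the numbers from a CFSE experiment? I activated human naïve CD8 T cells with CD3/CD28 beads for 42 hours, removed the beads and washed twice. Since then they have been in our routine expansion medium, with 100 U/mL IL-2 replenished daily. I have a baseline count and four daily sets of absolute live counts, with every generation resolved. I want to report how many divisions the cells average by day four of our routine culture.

Your peaks record divisions among cells that lived until sampling. Late estimates become shaky when IL-2 is blocked to isolate programmed division, because the deprived cells die. That experiment needs about 30 U/mL IL-2 alongside anti-IL-2 and anti-CD25. Yours received IL-2 throughout, and the division it drives belongs in your answer, so analyze the data you have. For each generation i, calculate C_i = N_i/2^i from the live count N_i. Report Σ(i × C_i)/ΣC_i on day four as the mean division number in your expansion medium.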